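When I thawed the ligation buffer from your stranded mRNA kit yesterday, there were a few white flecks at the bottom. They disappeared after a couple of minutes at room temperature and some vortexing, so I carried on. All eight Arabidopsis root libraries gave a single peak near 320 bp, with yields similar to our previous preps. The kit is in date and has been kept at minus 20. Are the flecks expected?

Yes, a few white flecks in freshly thawed ligation buffer are common and harmless if they redissolve, as yours did. They are usually a buffer component, often DTT, that has come out of solution in the cold. Warming and vortexing was the right thing to do.

A single peak near 320 bp and your usual yields in all eight libraries show that the ligation worked, so you can go ahead with pooling and sequencing.

Next time, let the buffer reach room temperature, vortex until it is clear, and spin it briefly before putting it on ice. Do this before taking any out, so that both your reactions and the remaining stock have the right concentration. If you only use a little at a time, aliquoting the fully dissolved buffer will spare it repeated freezing and thawing.

You would only need to contact us about a replacement, quoting the lot number, if the flecks stopped dissolving or your yields fell noticeably.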